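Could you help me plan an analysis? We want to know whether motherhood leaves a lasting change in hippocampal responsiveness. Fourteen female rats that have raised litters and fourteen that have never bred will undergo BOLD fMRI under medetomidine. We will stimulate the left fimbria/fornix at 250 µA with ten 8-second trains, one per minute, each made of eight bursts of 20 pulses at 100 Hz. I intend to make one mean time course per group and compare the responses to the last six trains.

A quick comparison of those means could credit motherhood with a difference that comes from a chance mix of sessions. In male rats under medetomidine, your protocol gives two patterns. In about half of sessions the first hippocampal response stays elevated long after the train, and in the rest it is brief. The prolonged sessions also respond more strongly to late trains, even after baseline correction. This split isn't established in females, but if yours share it, the group with more prolonged sessions will look more responsive.

1. Extract each session's time course from the left dorsal hippocampus, divide it by its initial baseline, and overlay all the traces.
2. With breeding history hidden, mark whether each first response recovers before the second train. Score repeat scans separately, since male rats can switch patterns.
3. For each train, calculate 100 × (signal / baseline − 1), taking the preceding 12 seconds as baseline. Average trains five to ten within the session.
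4. If every session follows one pattern, pool them and run your intended comparison.
5. If both patterns appear, report their counts in each group. Then compare late responses between the two classes in the never-bred rats, separately for each region you care about.
6. Pool the late trains where the classes are closely similar. Where they differ, or the sessions are too few to tell, first try comparing mothers with controls within one class.

That last comparison is feasible, though it has not been shown to give better conclusions. It discards sessions, and it can introduce bias if motherhood changes which pattern occurs, so always put the pooled result beside it.

Start with a pilot in a few never-bred females, overlay their traces, and set your final group sizes from the mix you find there.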